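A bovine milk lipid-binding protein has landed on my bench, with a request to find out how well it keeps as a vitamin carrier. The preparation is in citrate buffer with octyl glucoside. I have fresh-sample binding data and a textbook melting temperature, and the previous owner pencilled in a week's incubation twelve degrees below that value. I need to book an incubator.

That margin could vanish in detergent. I recall that 0.75% CHAPS seems to take the scaffolded wild-type SARS-CoV-2 receptor-binding trimer from a midpoint near 49 °C to about 37 °C, making 25 °C its appropriate hold. Reports for other proteins conflict, with rises as well as falls, so I cannot borrow that shift either. I will run tryptophan fluorescence melts with and without octyl glucoside, then book a temperature 10–12 °C under my own formulation's midpoint, confirming that unfolding has not begun there.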